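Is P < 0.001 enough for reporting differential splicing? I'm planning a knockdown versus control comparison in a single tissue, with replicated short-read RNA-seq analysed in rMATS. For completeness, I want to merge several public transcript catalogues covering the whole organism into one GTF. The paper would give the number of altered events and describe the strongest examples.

A count taken straight from that output could include splice structures your tissue never makes. rMATS builds candidates from the GTF whether or not the isoforms are expressed. Surplus isoforms bring extra real hits, but also false ones that perhaps reach significance on reads shared with expressed transcripts. Some pass P < 0.001. In spike-in RNA, false calls can make up around a fifth of the list, though that figure need not carry over to tissue.

To find out where you stand, analyse the same alignments twice, once with the merged GTF and once with only isoforms expressed in either knockdown or control. Match events by coordinates. For about 20 significant calls unique to the merged run, look for split reads at every defining junction, including those on both sides of a cassette exon. Deleting all these calls would throw away real changes.

Keep the merged run if the extras are few or well supported. If many lack support, take your count from EventPointer BAM, which is much slower but stable under surplus annotation, and confirm your headline examples by RT-PCR.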